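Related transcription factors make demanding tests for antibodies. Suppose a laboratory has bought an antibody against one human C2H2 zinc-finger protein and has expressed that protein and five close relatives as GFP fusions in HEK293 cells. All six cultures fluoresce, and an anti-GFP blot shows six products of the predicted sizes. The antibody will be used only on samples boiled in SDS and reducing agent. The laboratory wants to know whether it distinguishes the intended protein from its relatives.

These lysates are appropriate test material. The choice of expression system becomes critical when a zinc-finger array must select DNA, as in SELEX. For that purpose wheat germ extract is preferred, because a glowing culture and a correct band cannot establish that the fingers will bind. In the present case, every sample is denatured before the antibody meets it. DNA-binding activity plays no part, and the anti-GFP blot demonstrates just what is required, namely that each polypeptide is present and intact.

Proceed with a conventional specificity test. Adjust the six samples to give similar anti-GFP signals, and run them on duplicate gels beside untransfected and GFP-only lysates. Probe one membrane with the new antibody and the other with anti-GFP. Keeping exposures below saturation, divide each antibody signal by the corresponding GFP signal. A selective antibody detects the intended fusion and gives little or nothing with its relatives. A dilution series of the target shows how weak a cross-reaction could have been seen. Finally, confirm that the endogenous band disappears after knockout or weakens after knockdown.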